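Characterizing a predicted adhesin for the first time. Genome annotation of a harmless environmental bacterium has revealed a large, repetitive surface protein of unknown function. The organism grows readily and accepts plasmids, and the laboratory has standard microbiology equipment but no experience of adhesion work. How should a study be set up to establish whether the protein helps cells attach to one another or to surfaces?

I would compare the wild type, a clean deletion mutant and a complemented mutant, starting with two simple assays, one for aggregation and one for surface attachment. First check the sequence for secretion signals, anchors and neighbouring transporter genes, and use RT-qPCR on a unique region to find when it is expressed. Deleting a silent gene will tell you little.

Delete it in frame by allelic exchange, using 500 to 1,000 bp flanks outside the repeats. Complement from a low-copy plasmid, give the other strains empty vector, and verify the construct with long reads because repeats readily collapse. If cloning proves difficult, insert an inducible promoter ahead of the chromosomal gene. CRISPR interference is useful if deletion fails.

For aggregation, stand cultures adjusted to an OD600 of 1 in narrow tubes and sample just below the surface hourly for four to six hours. A faster fall in OD suggests clumping, which you should confirm by microscopy. Settling can miss cohesion that needs close contact, so if nothing clumps, spin 5 mL at an OD600 of 0.5 for five minutes at about 3,200 g. Without decanting or resuspending, roll the tubes at one gentle speed and follow the liquid's OD for two hours. A slower rise suggests greater cohesion, provided total ODs match after full resuspension.

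For attachment, grow static cultures in polystyrene plates from an OD600 of 0.05 for 24 and 48 hours. Record growth, rinse gently, stain with 0.1% crystal violet for 15 minutes, rinse again, dissolve in 30% acetic acid and read near 590 nm. Also count cells remaining on rinsed coverslips after one hour, which separates initial attachment from biofilm growth. Use three independent cultures and medium blanks, and keep washing consistent, since it causes much of the scatter.

A defect that complementation restores is good evidence of a role, provided growth and motility are unchanged. Strengthen the case by showing surface exposure with an epitope tag and immunofluorescence on intact cells. If nothing differs, try minimal medium, 1 to 2 mM calcium and surfaces from the natural habitat, then overexpression, since other adhesins can mask the loss.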